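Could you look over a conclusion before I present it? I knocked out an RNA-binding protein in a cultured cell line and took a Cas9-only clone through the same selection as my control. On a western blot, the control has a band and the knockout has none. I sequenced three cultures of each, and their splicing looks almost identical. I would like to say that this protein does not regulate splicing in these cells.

First find out how much protein that band represents. A selected control can express far less than the parental line and still look healthy. If the response is linear, a control at one fifth of normal shows one fifth of the effect. If there is a threshold, it may show none.

1. Grow parental cells, several control clones and the knockout together. Blot them beside 100%, 50%, 25% and 12.5% parental lysate, with a loading marker, and read each clone's level from that series. This step matters most.
2. Choose controls near the parental level, and measure splicing in the parental cells too.
3. Calculate spliced/(spliced + unspliced) for each event, and confirm several known targets by RT-PCR.
4. Restore the protein in graded doses up to normal, and deplete it acutely in parental cells, since clones can adapt.

How often controls run low is unknown, so yours may be fine. Until you have checked, say: "These clones did not differ detectably in splicing, but a role at parental protein levels remains possible."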